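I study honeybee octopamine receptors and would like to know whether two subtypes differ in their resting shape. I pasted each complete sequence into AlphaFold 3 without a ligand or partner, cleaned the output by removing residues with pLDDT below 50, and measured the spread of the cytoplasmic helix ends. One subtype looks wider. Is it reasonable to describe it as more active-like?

Not yet, because your cleanup came after the helices were positioned. The predictor sometimes uses a receptor's own floppy C-terminus to fill the site meant for G protein, which can favor a wider shape however low that segment scores. Check your unedited files for this. Then shorten both input sequences to end just beyond helix 8 and rerun each with 20 seeds, five models per seed. If the gap disappears, suspect the tails. If it survives, you have a possible subtype difference to check by measuring basal signaling.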